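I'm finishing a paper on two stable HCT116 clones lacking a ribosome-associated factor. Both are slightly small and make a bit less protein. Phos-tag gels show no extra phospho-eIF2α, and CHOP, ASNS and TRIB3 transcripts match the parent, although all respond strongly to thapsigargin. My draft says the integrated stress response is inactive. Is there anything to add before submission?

Yes, measure ATF4 translation. Weak, chronic activation can leave all those markers flat, and thapsigargin demonstrates sensitivity only to large responses. Introduce a red reporter carrying ATF4's upstream open reading frames, with GFP under a separate, identical promoter. Run flow cytometry on four days, dividing each sample's median red/GFP by that day's vehicle-treated parental value. Check that falling GFP doesn't explain any rise. Reproducible elevation in both clones, reversed by ISRIB and by restoring the factor, indicates activation. Meanwhile, your draft should say that mild activation remains possible.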